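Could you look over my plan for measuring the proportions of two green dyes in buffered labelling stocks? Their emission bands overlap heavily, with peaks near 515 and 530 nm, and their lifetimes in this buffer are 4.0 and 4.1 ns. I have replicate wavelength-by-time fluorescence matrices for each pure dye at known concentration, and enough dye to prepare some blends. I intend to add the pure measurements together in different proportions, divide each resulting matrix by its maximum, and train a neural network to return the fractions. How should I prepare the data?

Keep your single scale factor per matrix. It is the right choice for these dyes.

There is a situation in which I would advise otherwise. When fluorophores have similar spectra but distinct lifetimes, a network prepared your way can score almost perfectly on summed references and still miss a minor component in real samples. The intensity pattern across wavelengths probably misleads it. Scaling each channel's decay to 1 and dropping dim channels has corrected this for aqueous, elastin-rich mixtures with flavins on one spectrometer, where decay shapes alone could identify the components.

Your lifetimes, however, are 4.0 and 4.1 ns. Every blend will have practically the same decay shape, so the useful information lies in the offset between the emission bands. Scaling channels separately would erase it.

I would proceed as follows.

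1. Correct the background in every measurement, and keep 10 ns from each decay's peak.
2. Bin all the data on the same grid. Bins of 100 ps and about 1 nm are workable.
3. Divide each pure reference by its concentration, so that the sums reflect the true brightness of each dye.
4. Form f × A + (1 − f) × B, where A and B are the references and f runs from 0 to 1 in steps of 0.1. Use all combinations of replicates.
5. Divide each complete matrix by its maximum and train the network. Process real samples identically.
6. Score it on three to five prepared blends across your working range, including one with a minor component and one in which the other dye dominates. Sums of the training references cannot show how real blends depart from those sums.

If those blends come out wrong, check solvent, background and dye interactions, and then remeasure the references. Go ahead with whole-matrix normalization as you planned.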